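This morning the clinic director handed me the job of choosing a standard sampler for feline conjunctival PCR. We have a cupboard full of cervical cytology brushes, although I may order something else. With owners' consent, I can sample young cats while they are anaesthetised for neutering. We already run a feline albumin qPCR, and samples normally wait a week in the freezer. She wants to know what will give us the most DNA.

My instinct says that the brush scrapes hardest and must win, but scraping is only one stage. Cells have to be reached, detached, carried and then released into lysis buffer. On healthy feline conjunctiva, I should expect a small flocked swab to give around five times as much host DNA, or a Ct two to three cycles earlier. That holds in motionless cats, so anaesthesia will not rescue the brush. Fit and fibre structure are plausible reasons, though unproven. The swab is my starting choice, and because the evidence is narrow, I will confirm it here.

Each cat will get both devices, with a coin toss deciding which goes in the left eye. For 80% power I need about 8 × (SD/difference)² + 2 cats. If I assume the paired differences have an SD of two cycles and want to detect one cycle, that makes 34. I will book extra, since I must drop cats that test positive for the infection and those with inflamed eyes, where inflammatory cells would add host DNA.

Release is part of what I am judging, so both devices go through our real workflow: dry storage at −20 °C, a buccal swab kit and elution into 50 µL. I will run albumin in duplicate beside a standard curve. I will also dilute extracts from each device tenfold and look for a delay of about 3.3 cycles, as a clearly shorter one suggests inhibition.

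For every cat I will calculate ΔCt as mean brush Ct minus mean swab Ct. Raw values can overlap even when one device is consistently better, so these differences decide the matter. After checking their normality, I will apply a paired t-test and report the swab-to-brush ratio as (1 + E)^(mean ΔCt), where E is 1 for perfect doubling.

My answer will cover DNA yield from healthy eyes. Smear quality and detection in infected cats would each need their own comparison.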